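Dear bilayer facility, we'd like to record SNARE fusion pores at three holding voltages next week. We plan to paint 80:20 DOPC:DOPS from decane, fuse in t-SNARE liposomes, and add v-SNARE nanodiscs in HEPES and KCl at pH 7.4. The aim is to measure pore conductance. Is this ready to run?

With any mixture applied from a solvent, we check that every component dissolves, because whatever doesn't may never reach the product. Phosphatidylserine catches our eye because its saturated form, DPPS, is too insoluble in decane to paint reliably. It has to be dried onto the aperture from water, with decane added last.

Your PS is unsaturated DOPS, which dissolves in decane, as does DOPC. Conventional painting is therefore suitable, and you can go ahead as written. Paint the membrane, confirm thinning by capacitance, fuse in your t-SNARE liposomes, and wait for a quiet baseline before adding the nanodiscs.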